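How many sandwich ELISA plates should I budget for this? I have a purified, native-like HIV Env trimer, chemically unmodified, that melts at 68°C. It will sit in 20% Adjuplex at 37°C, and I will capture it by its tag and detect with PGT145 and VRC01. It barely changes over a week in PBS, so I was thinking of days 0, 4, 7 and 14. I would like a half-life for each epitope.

Best answer: Budget for the first three days, because both signals may be at background before day 4. Carbomer-lecithin adjuvants such as Adjuplex can eliminate binding even to thermostable unfixed trimers, whereas saponin complexes leave about half after a week. Expect VRC01 to fall along with PGT145.

Pilot 0, 2, 6, 12, 24, 48 and 72 hours, testing late samples at the lowest practical dilution. Within the linear range, divide each blank-corrected response by that antibody's untreated starting response. The evidence is limited and ELISA detection limits may differ, so confirm loss on a native gel.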